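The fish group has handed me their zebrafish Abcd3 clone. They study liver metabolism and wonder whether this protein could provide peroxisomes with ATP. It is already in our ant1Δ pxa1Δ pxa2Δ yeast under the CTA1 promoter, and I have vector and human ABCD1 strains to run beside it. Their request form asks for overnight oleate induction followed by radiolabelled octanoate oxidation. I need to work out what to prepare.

I should first ask what else this protein carries. Human ABCD3 readily takes oleoyl-CoA, which yeast make from oleate, and that substrate seems to crowd out ATP. If the fish protein shares this preference, the requested induction could hide its activity. Washing would not cure that, and ABCD1 would give no warning because it favours longer chains.

So I'll prepare 2% ethanol medium with no fatty acids or Tween 80. After at least 24 hours in selective 0.5% glucose, all strains will go into it overnight at 28°C. I can afford weaker induction, since the cells will still oxidize enough octanoate to measure.

I'll give washed cells 10 µM labelled octanoate for an hour, sum labelled CO₂ and acid-soluble products, and divide by time and cell number. My baseline will be vector cells from the same medium.

Competition is unproven with purified protein, and I am extrapolating across species. I'll therefore add oleate to duplicate cultures and look for a smaller gain. Any positive also needs a peroxisomal ATP sensor measurement, because octanoate activation uses CoA too.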